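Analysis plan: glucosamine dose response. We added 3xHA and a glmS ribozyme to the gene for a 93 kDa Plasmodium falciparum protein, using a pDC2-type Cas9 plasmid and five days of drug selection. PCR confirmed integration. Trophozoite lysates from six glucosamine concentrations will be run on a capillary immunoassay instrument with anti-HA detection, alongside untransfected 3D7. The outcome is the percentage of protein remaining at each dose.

Peak identity will be settled before quantification. These plasmids can encode 3xHA-Cas9, which may outlast selection and give signals near 168 kDa and 95 kDa, the latter a presumed fragment. Untransfected 3D7 reveals neither, and counting the fragment would understate knockdown.

If our map shows this tag, we will include stage-matched parasites whose only HA protein is the same Cas9, requiring a visible full-length peak. Only a peak absent from both controls will be integrated. Should the target overlap a control peak, we will use a target-specific antibody or a verified Cas9-free clone.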